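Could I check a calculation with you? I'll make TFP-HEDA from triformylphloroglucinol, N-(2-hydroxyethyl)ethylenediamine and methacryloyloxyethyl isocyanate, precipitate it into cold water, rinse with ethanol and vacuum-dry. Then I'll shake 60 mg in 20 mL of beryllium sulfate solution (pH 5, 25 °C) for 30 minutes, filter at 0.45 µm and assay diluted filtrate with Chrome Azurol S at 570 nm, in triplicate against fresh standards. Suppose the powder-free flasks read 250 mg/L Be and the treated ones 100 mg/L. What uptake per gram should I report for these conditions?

The mass balance starts with 5.0 mg of beryllium in each flask and ends with 2.0 mg in solution. The missing 3.0 mg is about 0.33 mmol, or 5.5 mmol per gram of powder. With 40% remaining, the supply has not run out, and the difference is far larger than ordinary assay error.

One concern is that dissolved adsorbent could pass the filter and interfere with Chrome Azurol S. Taking a rough mass of 900 per three-armed unit, even complete dissolution would supply only about 3 mM of units, against an apparent beryllium loss of 17 mM. A powder already precipitated from water and rinsed with ethanol should shed much less. A few percent would give roughly 0.1 mM, which could mask only a small fraction of the loss, especially after dilution into excess dye. Its own colour would also be heavily diluted, since the assay works at roughly a hundredth to a thousandth of these concentrations. Leaching is therefore unlikely to change the result materially.

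The other concern is hydrolysis. The loss corresponds to roughly five beryllium atoms per unit, more than one per arm, so simple one-to-one chelation should not be assumed. At 28 mM and pH 5, beryllium forms hydroxo-bridged clusters and is near the onset of precipitation. The powder-free flasks exclude spontaneous precipitation and appreciable filter loss, although basic groups on the powder could promote some hydroxide deposition. These would supply at most roughly 0.2 mmol of base, against 0.3 to 0.7 mmol needed to precipitate the missing metal, and less if the amines are acylated or already protonated. Recording the final pH would help in interpreting the mechanism.

The value to report is (250 − 100) mg/L × 0.020 L ÷ 0.060 g = 50 mg Be per gram, or about 5.5 mmol/g, with 60% removal. It should be described as uptake by solution depletion after 30 minutes at 25 °C, initial pH 5, 250 mg/L Be and 3 g/L adsorbent, without implying an equilibrium or maximum capacity.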